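Nitrite measurements are meant to track how much benzene a nitrate-breathing microbial community has consumed. In heavily diluted cultures, however, nitrite can accumulate while the benzene sits untouched, probably because other community members feed first on vitamins in the medium.

Infrared spectra are similarly used to estimate polymer grafted onto cellulose. When the recipe includes a crosslinker, separate polymer particles can form, become trapped as the cellulose precipitates, and survive washing to swell the reading. Both methods credit one process with a signal that another also produces.

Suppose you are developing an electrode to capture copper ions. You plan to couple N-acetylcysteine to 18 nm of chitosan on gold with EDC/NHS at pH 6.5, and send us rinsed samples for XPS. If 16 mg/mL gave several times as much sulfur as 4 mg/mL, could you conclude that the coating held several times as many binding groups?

Our sulfur figure also has more than one source. Grafted thiol corresponds to the grafted polymer, and thiol bound to gold to the trapped particles, so the total would overstate your binding groups. There is also a complication particular to this surface: excess thiol appears to displace the chitosan as it binds the metal. The increase could mean you have less coating, and subtracting gold-bound sulfur won't rescue the estimate, since the remainder may not be on chitosan.

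We advise selecting for intact films before comparing loading. Send intermediate concentrations and a buffer-only control, and request ellipsometry, Au 4f and high-resolution S 2p. Exclude samples with thiolate at 162 eV, and also those thinner than the control with increased gold, because these changes show up earlier. Compare 164 eV sulfur only among those left, and use the lowest concentration on its plateau.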